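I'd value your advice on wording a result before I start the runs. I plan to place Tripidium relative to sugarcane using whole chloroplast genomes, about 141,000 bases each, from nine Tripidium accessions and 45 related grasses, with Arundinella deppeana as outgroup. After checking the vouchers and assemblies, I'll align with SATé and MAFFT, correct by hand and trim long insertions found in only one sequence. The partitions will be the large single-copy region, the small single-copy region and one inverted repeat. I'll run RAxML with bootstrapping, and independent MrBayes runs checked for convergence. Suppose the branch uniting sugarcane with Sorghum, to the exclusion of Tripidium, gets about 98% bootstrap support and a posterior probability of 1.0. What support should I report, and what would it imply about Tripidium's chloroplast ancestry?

If this branch proved wrong despite sound vouchers and converged runs, the likeliest cause would be a bias shared by both analyses, since they read the same alignment. Misaligned repeats or small inversions can turn one event into several apparent substitutions. These would have to favour the same false grouping and outweigh the genuine signal, which is unlikely with closely related, readily aligned plastomes checked by hand. Including only one inverted repeat also avoids counting sites twice.

Long-branch attraction could likewise pull Tripidium towards the outgroup without disturbing convergence. That requires substantial repeated substitution or very unequal rates, whereas these plastomes should differ by only a few percent at most, and dense sampling breaks up long branches. It is unlikely here.

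Both values should be reported as obtained: "Sugarcane and Sorghum formed a strongly supported plastid clade excluding Tripidium (maximum-likelihood bootstrap 98%; Bayesian posterior probability 1.0)." This implies that Tripidium's chloroplast lineage diverged before those of sugarcane and Sorghum separated, supporting its treatment as distinct from Saccharum. The statement concerns maternal ancestry, and extending it to the species' whole history would require nuclear data.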